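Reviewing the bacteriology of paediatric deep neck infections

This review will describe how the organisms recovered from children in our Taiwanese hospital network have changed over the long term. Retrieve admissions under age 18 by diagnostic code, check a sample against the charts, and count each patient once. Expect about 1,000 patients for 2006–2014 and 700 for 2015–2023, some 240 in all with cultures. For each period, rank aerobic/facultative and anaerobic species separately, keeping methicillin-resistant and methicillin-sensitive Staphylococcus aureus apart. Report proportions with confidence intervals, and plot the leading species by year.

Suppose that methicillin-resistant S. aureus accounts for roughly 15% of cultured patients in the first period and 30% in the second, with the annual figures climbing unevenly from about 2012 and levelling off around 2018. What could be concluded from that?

The later period includes the COVID-19 pandemic, which could have changed which children were admitted and cultured. However, the rise began around 2012 and had levelled off by about 2018, so disruption from 2020 onward cannot have produced it.

If cultures divide in proportion to admissions, there are roughly 140 and 100 cultured patients, giving a difference of 15 percentage points with a rough 95% interval of 4 to 26. Only about 13 cultures a year readily explains the uneven climb and makes its dates approximate.

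Among cultured children with deep neck infections in this network, the share with methicillin-resistant S. aureus roughly doubled, in a sustained shift that predates the pandemic.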